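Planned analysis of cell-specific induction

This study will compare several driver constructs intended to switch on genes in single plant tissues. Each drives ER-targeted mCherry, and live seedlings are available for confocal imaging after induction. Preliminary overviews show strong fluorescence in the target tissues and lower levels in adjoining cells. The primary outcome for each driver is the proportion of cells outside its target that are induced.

We will classify every dim cell by where its fluorescence lies, using thin sections through the nucleus with exposure set for that cell. Only a network with a ring around a dark nucleus will count as induction, allowing for ER protein inherited through division. Cells with only nuclear and cytoplasmic signal will be tallied separately as probable recipients, with weak induction not excluded.

Counting all fluorescent cells could inflate the outcome, because these constructs can also yield free mCherry that spreads through plasmodesmata. Replicate lines would reproduce that gradient without revealing its origin.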